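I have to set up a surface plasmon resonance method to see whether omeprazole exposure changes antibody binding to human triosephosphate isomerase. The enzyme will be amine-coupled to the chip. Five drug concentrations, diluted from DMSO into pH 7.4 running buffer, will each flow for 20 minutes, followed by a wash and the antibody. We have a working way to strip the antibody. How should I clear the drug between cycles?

Most people would fear that so small a drug gives too little signal, but I'm measuring the antibody.

The harder matter is that reusing a surface means undoing each exposure, and I'd naturally choose how from the compound's best-known chemistry. That chemistry starts with a trigger that my experiment lacks. Untriggered compounds aren't necessarily inert, and what they form may need different treatment, or may never come off.

I would reach for dithiothreitol (DTT), because acid-activated omeprazole makes disulfides. If my unacidified drug attaches otherwise, modification will accumulate across cycles. In an ascending series, I'd credit each concentration with the effects of all the earlier ones and overestimate potency.

On the Giardia version of this enzyme, neutral omeprazole forms cysteine adducts that DTT doesn't remove, probably with a carbon-sulfur bond at benzimidazole C2. Inactivation stops, but thiols and activity don't come back. The human protein needs its own test.

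I'll do that in solution first, measuring activity and thiols before and after 15 minutes with 5 mM DTT, and desalting before each count. Omeprazole leaves the human enzyme's activity essentially intact, so the thiols must decide. If they match a solvent control after reduction, I'll try DTT on the chip and check that the original antibody response returns. If they stay down, I'll use a fresh enzyme surface for every concentration, preferably by capturing tagged enzyme that I can replace each cycle.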